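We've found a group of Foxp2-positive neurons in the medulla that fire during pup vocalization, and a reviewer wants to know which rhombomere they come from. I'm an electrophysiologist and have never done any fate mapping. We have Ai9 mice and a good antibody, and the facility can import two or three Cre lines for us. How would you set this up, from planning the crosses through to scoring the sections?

I would cross three Cre lines separately to Ai9, which permanently labels their descendants, and infer the origin from the combination.

1. Import Egr2-Cre (Krox20, marking r3 and r5), an r4-specific Hoxb1 enhancer Cre, and MafB-Cre (r5 and r6). Don't substitute TgHoxa3-Cre, which misses caudal r6 and could make you wrongly exclude that segment. For a caudal medullary cluster, swap the r4 line for a Hoxb4-based driver starting near r7. Check each allele's published boundaries, and allow about six months.
2. Cross Cre males to homozygous Ai9 females, giving about half labeled pups. Genotype them and exclude any with unexpected body-wide recombination.
3. Check one litter per line at E10.5 (plug day is E0.5), using the otic vesicle beside r5 and r6 for orientation. Boundaries can vary, so confirm that MafB-Cre labeling extends a full segment beyond the Egr2-Cre r5 stripe.
4. At your recording age, perfuse three to five pups per line from at least two litters with 4% PFA. Postfix overnight, cryoprotect in 30% sucrose and cut at 30 µm.
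5. Stain for Foxp2 in far-red, with DAPI. Native tdTomato is usually sufficient.
6. Outline the cluster with the red channel hidden, then score every third section in confocal stacks. Count red cell bodies around Foxp2 nuclei, ignoring passing fibers, and report percentages per animal.

Labeling by both Egr2 and MafB indicates r5, while MafB without Egr2 indicates r6. Microglia and some differentiated neurons also express MafB, so check your cells for late Cre expression. Hoxb4 without MafB indicates a more caudal origin, though "r7/8" is often the honest limit. If only some Foxp2 cells fire during calls, fill a few recorded neurons with biocytin to link lineage to function.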